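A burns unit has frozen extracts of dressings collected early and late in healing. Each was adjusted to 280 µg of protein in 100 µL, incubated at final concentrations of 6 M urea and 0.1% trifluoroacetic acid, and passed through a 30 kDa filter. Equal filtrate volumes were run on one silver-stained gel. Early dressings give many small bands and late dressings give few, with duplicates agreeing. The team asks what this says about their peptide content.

Most people would first compare the lanes directly and call the late extracts poorer in detectable peptides. Following a peptide from dressing to gel shows that this is appropriate here.

The amount reaching a lane is the amount in the aliquot, multiplied by the fraction recovered, multiplied by the fraction loaded. A band appears when that product exceeds the staining threshold. Protein input and loading were matched, leaving abundance and recovery to explain the difference.

Recovery becomes a particular concern when urea is the only extracting agent, since a rich sample can then give just a few bands. These mixtures already held 0.1% trifluoroacetic acid before filtration, so that cause is absent and re-extraction is unnecessary.

Report fewer detectable peptide bands per 280 µg of protein in the late dressings. To identify the peptides, acidify 80 µL of filtrate with 5 µL of 10% formic acid, desalt, and run LC-MS/MS without digestion. Search without enzyme specificity at a 1% false discovery rate, and compare unique peptide counts across replicates.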